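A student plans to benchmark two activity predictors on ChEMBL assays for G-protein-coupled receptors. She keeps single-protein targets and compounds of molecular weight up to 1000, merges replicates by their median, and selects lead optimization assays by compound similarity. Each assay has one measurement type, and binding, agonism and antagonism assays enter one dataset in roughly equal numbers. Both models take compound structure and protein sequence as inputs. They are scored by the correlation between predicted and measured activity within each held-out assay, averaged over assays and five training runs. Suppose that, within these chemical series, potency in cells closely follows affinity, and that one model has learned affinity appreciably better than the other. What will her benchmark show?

The first thing I would consider is that neither model is told whether an assay measures binding, agonism or antagonism. The same compound and receptor can give quite different Ki, EC50 and IC50 values, because receptor reserve, signal amplification and competing agonist concentration all shift apparent potency. That would matter if she pooled the predictions or scored absolute error. However, she calculates a correlation within each assay, and each has one measurement type. On the usual negative log scale, a shift shared by an assay's compounds leaves that correlation unchanged. The offsets may add noise in training, but both models face it, and your premise already says that one has learned affinity better.

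The functional assays could still mislead if they reordered compounds, for example because efficacy or access to the receptor varied sharply within a series. Since they make up about two thirds of the dataset, widespread reordering could obscure an advantage in affinity prediction. But potency closely follows affinity in these series, so that effect is small here. The functional assays are testing essentially the same ordering as the binding assays.

Lead optimization series also often span only a couple of log units, so measurement error of a few tenths of a log unit will lower the correlations and make individual assays noisy. This shrinks the gap somewhat, but it would erase it only if most series had little spread beyond their error. That is unlikely across a broad collection of GPCR assays.

Her benchmark should show a higher mean within-assay correlation for the model that learned affinity better, with the advantage appearing in binding, agonism and antagonism assays alike. The absolute correlations may be modest, and some individual assays will favour the other model, but the overall ranking should reflect the real difference. Mixing the assay types is sound for this comparison.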